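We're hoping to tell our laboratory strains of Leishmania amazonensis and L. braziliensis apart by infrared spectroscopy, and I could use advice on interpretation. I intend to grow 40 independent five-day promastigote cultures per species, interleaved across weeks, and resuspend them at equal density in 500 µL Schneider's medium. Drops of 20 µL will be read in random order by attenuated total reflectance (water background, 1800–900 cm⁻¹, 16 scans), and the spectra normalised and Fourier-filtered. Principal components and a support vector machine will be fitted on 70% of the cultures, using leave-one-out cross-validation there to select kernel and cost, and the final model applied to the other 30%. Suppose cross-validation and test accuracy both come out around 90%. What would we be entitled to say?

I'll start with the cells in the flask. After five days, each strain has its own composition and mix of developmental forms. Resuspension leaves most spent medium behind, and the drop carries cells plus Schneider's onto the crystal. The infrared field reaches only about a micrometre or two, so cells near the surface contribute while those swimming above go unseen. Subtracting water leaves the medium's bands in place. Could medium drive the classification? It would have to differ systematically between strains, which a shared resuspension medium, equal densities, interleaving and random reading order make unlikely. Differences in settling, growth stage or released metabolites could contribute, but those are still properties of these strains under this protocol.

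Next, normalisation removes overall intensity, filtering removes fine noise, and principal components discard minor variation. Could a lucky kernel and cost then manufacture 90%? Choosing the best settings can flatter cross-validation on the 56 training cultures, but the 24 test cultures play no part in that choice or in fitting the components. Getting about 22 of 24 right by guessing has a probability of roughly one in 50,000. Other settings performing worse would not undermine that result.

I would say you can distinguish these two laboratory strains, grown and measured this way, with about 90% accuracy on unseen cultures, with a rough 95% interval of 73–99%. Claiming species identification in general would need further isolates of each, and attributing the difference to particular cell constituents would need separate evidence.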